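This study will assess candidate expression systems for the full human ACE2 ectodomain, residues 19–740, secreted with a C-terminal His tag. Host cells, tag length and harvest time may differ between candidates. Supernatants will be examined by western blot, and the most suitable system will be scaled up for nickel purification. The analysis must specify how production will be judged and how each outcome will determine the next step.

Most investigators would begin by ranking the cultures on anti-His band intensity. We will not rely on that ranking, because this zinc carboxypeptidase can erase the feature being measured. With a TEV-His10 construct in Sf9 cells at 96 hours, ACE2 is secreted normally but removes its own tag. The effect and its remedies are established in that system. Our other candidates may be affected and will be assessed as follows.

**Measurements.** Each candidate will be grown at small scale with and without 1 mM EDTA. Supernatants will be probed with anti-His and with an antibody against the catalytic domain. Every blot will include a stably tagged control, such as purified ACE2 T371W. We will divide the His signal by the ACE2 signal and compare that ratio with the control's.

**Interpretation.**

1. If the control is detected but ACE2 is weak without EDTA, we will troubleshoot expression.
2. If both ratios match the control, we will retain the construct and omit EDTA.
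3. If the ratio is low and rises with EDTA, we will conclude that tag is being lost, without assigning the loss to a particular enzyme, and try the appropriate production route below.
4. If both ratios remain low, we will try T371W or an N-terminal tag.
5. If protein escapes the column with its tag intact, we will examine resin, pH and medium.

**Production.** Where activity is unnecessary, we will use the pocket-obstructing T371W mutation without EDTA, which yields about 10 mg/L in the Sf9 system. Binding surfaces not already validated will be compared with wild type.

Where activity is required, wild type will receive 1 mM EDTA during expression, starting at infection for baculovirus cultures. It will be purified on EDTA-resistant nickel resin and stored in 100 µM EDTA. Assay samples will be diluted to 1 µM EDTA and incubated with 10 µM zinc chloride for 30 minutes at room temperature.

Because EDTA limits either protein to 1 mg/L or less in Sf9 cells, we will never combine the routes, and will budget at least tenfold more culture for active enzyme.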